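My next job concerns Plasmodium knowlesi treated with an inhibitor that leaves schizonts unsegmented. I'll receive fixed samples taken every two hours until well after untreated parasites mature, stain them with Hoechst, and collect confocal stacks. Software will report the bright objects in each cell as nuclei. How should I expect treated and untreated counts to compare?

The usual objection, that treated parasites are merely slow, is covered by sampling well past control maturity.

I'm less comfortable letting one visible component vouch for a finished structure. A component can look fine while something else that the structure needs has failed. In cells with faulty mitochondrial ribosomes, one respiratory subunit can blot normally, possibly because it is long-lived, although its enzyme complex is deficient.

My component is a separated chromosome set, and the finished structure is a nucleus with its own envelope. Plasmodium makes the first before the second. Treated counts might therefore approach the controls even if the last division fails, and I would wrongly blame segmentation alone. I can't be sure of this in P. knowlesi, as the limited evidence comes from P. berghei.

Hoechst foci in these cells may share an undivided nucleus, however crisp the stacks. I'll request matching Giemsa smears and keep two tallies, with 100 schizonts per stain and condition and the same bins. The tallies should roughly agree in segmented controls. If treatment lowers mainly the Giemsa count, I'll write "consistent with failed final division" and arrange envelope imaging.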